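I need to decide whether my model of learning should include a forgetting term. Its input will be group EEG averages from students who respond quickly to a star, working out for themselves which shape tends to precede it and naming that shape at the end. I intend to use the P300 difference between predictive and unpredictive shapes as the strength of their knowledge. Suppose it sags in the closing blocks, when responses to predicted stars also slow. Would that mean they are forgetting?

I can't infer that yet. Among young adults who know the cue, this enhancement escapes strict whole-scalp testing in speed-matched subsets, while fast predictive trials show a similar advantage over slow ones. It probably tracks cue use. Since findings vary by lab, I'll run both comparisons within my students. I'll believe a loss after matching only if unmatched samples, equally small and from the same students, keep the effect under the same test. If that whole pattern holds, the P300 enters my model as performance, and I'll judge forgetting from separate knowledge reports.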